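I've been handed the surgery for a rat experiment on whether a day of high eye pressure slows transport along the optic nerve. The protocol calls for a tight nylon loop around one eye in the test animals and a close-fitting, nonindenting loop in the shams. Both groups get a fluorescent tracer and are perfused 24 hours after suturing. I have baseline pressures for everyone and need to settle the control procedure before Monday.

The usual close-fitting sham has a weakness: left on for three to five weeks, it can raise pressure by itself, despite normal readings at first. For a long experiment I'd leave obvious gaps under the thread and check pressures weekly. These rats are perfused at 24 hours, though, so they'll never reach that window. I'll keep the protocol as written, lay the shams flat, confirm normal pressure at two minutes and before perfusion, and compare tracer transport between groups with each rat counted once.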